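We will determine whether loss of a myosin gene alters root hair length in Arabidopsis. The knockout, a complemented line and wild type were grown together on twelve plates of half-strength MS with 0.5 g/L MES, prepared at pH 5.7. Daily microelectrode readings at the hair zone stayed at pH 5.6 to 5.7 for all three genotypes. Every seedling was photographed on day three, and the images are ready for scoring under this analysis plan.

**Rationale.** Standard plates can mislead when one genotype releases extra acid, as lines with activated proton pumps do. The pH around those roots falls and their hairs shorten, so plates with 10 mM MES are needed alongside the standard ones. Here, the pH at the hair zone stayed near its starting value and was the same in every genotype. Medium acidification therefore cannot explain a difference between them, and we will analyse the existing images in the usual way.

**Steps.**

1. Image files will be given coded names so that the scorer does not know the genotype. Roots that are damaged or have grown into the agar will be excluded before decoding, and exclusions will be reported.
2. The scorer will calibrate the images against a stage micrometer and select an equivalent stretch of the mature hair zone on each root. This avoids counting young, elongating hairs as short ones.
3. Every hair in that stretch that is in focus from base to tip will be traced, with a target of several hundred per genotype.
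4. Lengths will be averaged within each seedling and then within each genotype on each plate. Treating individual hairs as independent would overstate our precision.
5. We will fit length = genotype + plate, so that each plate serves as a block. We will inspect the residuals and use log lengths if their spread increases with the mean.
6. We will estimate knockout minus wild type, complemented line minus knockout, and complemented line minus wild type, each with a Tukey-adjusted 95% confidence interval. The plate means will be plotted beside these estimates.

**Interpretation.** A difference in the knockout that is restored by complementation will be attributed to loss of the myosin under these growth conditions. If the interval includes zero, we will report the range of effects that remains plausible. Final length cannot distinguish slower growth from earlier stopping, so any claim about either will require following individual hairs until they finish growing.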